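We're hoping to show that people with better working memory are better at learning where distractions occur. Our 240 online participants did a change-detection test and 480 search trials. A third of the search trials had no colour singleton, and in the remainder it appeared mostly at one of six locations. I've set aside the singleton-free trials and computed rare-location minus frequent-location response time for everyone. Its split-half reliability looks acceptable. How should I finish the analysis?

Bring back the singleton-free trials. Your score, S, partly measures how strongly the singleton captures someone, since greater capture leaves more to suppress. A link with memory, Y, could therefore appear without any difference in learning.

Calculate capture, C, as rare-location minus singleton-free mean correct response time. Use disjoint rare-location trials for S and C so they don't share noise. Report the raw correlation alongside this partial correlation, both with intervals:

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

A hierarchical model of all three conditions plus memory is better still, because noisy capture scores leave some confounding.

Also revisit that reliability, as most of it may come from a few extreme participants. Plot odd-trial against even-trial scores and flag squared minimum covariance determinant distances above 13.8. Report reliability and both correlations with and without those people. The evidence comes largely from one task, so this comparison shows whether yours is affected.

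Claim a link with learning only if it withstands both checks. If reliability falls near zero, a null result is uninformative.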